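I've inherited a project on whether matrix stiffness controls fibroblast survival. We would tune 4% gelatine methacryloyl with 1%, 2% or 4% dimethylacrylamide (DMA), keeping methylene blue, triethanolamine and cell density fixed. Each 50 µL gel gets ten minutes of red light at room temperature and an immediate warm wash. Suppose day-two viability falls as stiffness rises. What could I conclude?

People will ask whether the stiffer gels had more light, but every gel gets the same exposure. What troubles me is that the ingredient used to adjust the material can also act directly on cells. After a brief cure, only some of such an additive belongs to the network. The remainder is a soluble dose, which rises along with the property I meant to study.

With perhaps 20% of double bonds reacted, my stiffness series is also a free-DMA series. Under this handling I'd expect about half the cells to die at 1%, and more at 4%. That is just the trend I'd be calling mechanical. I could say that the formulations differ in survival, but couldn't say that stiffness was responsible.

The immediate wash doesn't rescue the argument, because it warms the cells while DMA is still leaving. Its toxicity is strongly temperature dependent, probably through uptake, although the evidence comes from just one fibroblast line. I'll cap the series at 2%, cure at 4 °C, and give two ten-minute washes at 4 °C with 3 mL per gel. Only after replacing the medium will I warm them. I'll stain on days 0, 1 and 7 beside room-temperature controls. A trend that shrinks with cold handling would point towards toxicity, though one that persists wouldn't exclude it.

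Cooling before the cure can itself stiffen gelatine methacryloyl, and stiffness is my independent variable. I'll hold the chilling period constant and measure every formulation at both curing temperatures.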